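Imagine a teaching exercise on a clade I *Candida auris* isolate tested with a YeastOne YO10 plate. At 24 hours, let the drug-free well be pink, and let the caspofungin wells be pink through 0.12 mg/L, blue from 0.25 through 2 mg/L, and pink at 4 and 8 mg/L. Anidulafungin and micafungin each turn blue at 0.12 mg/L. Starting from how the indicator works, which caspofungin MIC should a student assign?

Each well starts with the same inoculum and a blue dye. Metabolizing cells turn the dye pink, so a well that stays purple or blue marks suppressed activity. An MIC is the lowest inhibitory concentration. It follows that we read upward and stop at the first purple or blue well.

This reasoning fails when cells convert the dye at every concentration despite reduced growth. That happens with caspofungin in about a third of clade I *FKS1* wild types, leaving no color boundary and making it necessary to judge a 50% fall in growth instead.

Here a boundary exists between 0.12 and 0.25 mg/L, so the ordinary rule applies. The pink at 4 and 8 mg/L might reflect paradoxical growth, but whatever its cause, it doesn't alter the lowest concentration that inhibited.

Caspofungin alone can miss a mutant, so we still check whether anidulafungin or micafungin exceeds 0.25 mg/L by color. At 0.12 mg/L, neither does. Assign a caspofungin MIC of 0.25 mg/L by the usual color endpoint, with no mutant flag.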